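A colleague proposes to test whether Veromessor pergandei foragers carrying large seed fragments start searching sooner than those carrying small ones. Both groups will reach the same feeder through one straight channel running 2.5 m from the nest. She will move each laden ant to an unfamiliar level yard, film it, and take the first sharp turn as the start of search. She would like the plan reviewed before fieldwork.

Tracks like these arise because a forager keeps a running estimate of her position as she walks. Being carried does not update it, so on release she heads in the direction that would have led home from the feeder.

What her first turn means depends on the route. After a trail with two short legs at a right angle, this species turns approximately onto the second homeward bearing, and scatter comes only with the next turn. Ending the track at the first would then lose a directed section. The proposed channel runs straight from nest to feeder, so no second leg exists to be lost, and the conventional criterion is reasonable.

The work should run in this order.

1. Survey the channel's inbound bearing, length and width, and set the bearing tolerance at ±arctan(half-width/length). Map it onto the yard so that the capture and release points coincide.

2. Alternate ants with large and small loads, handling them alike and releasing them at the same spot.

3. Film until each ant makes a turn of over 60° that persists for 20 cm or more. Apply this rule identically to both groups.

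4. Take the distance and heading from release to that turning point.

5. Confirm that each group's runs are oriented, using Rayleigh's Z = nr² for n ants with mean resultant length r. Set each mean heading's 95% confidence interval against the channel's inbound bearing, noting how broad the interval is.

6. Estimate the difference in mean run distance between the groups, with a confidence interval, counting each ant once.

The plan is approved with its present endpoint. She should score search from the first sharp turn and compare the two loads on that basis.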